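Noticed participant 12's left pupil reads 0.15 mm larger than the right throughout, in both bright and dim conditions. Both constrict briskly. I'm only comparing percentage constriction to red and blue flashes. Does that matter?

No, that's fine, and I'd keep participant 12. A difference of 0.15 mm that stays the same in bright and dim conditions, with brisk responses in both eyes, is ordinary asymmetry or a small measurement offset from the camera angle. It's well below the roughly 0.4 mm at which people usually start calling it anisocoria.

It also barely touches your measure. A 2 mm constriction from a 6.00 mm baseline is 33.3%, while the same constriction from 6.15 mm is 32.5%. That small shift applies to both red and blue flashes, so it nearly cancels when you compare them.

Just calculate percentage constriction for each eye against its own baseline, using the second or so before each flash. Then either average the two percentages or use the same eye for both colours, following whatever rule you use for everyone else. Normalising before averaging also avoids the little step you'd get in the raw average whenever the tracker loses one eye.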